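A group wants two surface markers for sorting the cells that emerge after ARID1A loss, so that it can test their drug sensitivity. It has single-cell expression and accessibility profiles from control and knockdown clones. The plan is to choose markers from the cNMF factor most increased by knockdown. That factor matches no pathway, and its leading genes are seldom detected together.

Genes that seldom appear together may mark no common population. Suppose affected cells activate each susceptible gene independently with small probability p. Two markers then capture only p² of them. Each gene adds variance proportional to p(1 − p), spreading clones out, yet NMF can summarize the raised averages as one factor.

This predicts dissimilar high-usage cells and clone dispersion that rises with usage. Test both against factors refitted to gene-wise shuffled data, match depth, and seek support from accessibility entropy. If they agree, compare drug sensitivity between high-usage and low-usage clones, since even the genes may change between lines.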